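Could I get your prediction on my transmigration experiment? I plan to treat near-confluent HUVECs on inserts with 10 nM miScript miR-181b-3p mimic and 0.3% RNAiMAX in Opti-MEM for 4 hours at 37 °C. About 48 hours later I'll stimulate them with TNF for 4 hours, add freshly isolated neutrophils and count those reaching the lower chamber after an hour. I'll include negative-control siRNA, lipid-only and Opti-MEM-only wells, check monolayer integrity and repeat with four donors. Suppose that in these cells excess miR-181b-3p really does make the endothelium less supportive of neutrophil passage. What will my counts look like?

Let's start with what drives the count. Four hours of TNF gives us E-selectin, ICAM-1 and chemokines on the endothelium, so neutrophils should cross control monolayers well above the unstimulated rate. Now we imagine getting no difference, with every control looking fine, and work backwards.

The step those controls can't see is whether the mimic is still there, about two days after we washed it off. Could it have decayed or been diluted away? Near-confluent HUVECs have room for perhaps one division, so we lose roughly twofold to growth, and small RNAs loaded into Argonaute generally last for days. A 10 nM transfection with RNAiMAX usually starts far above the endogenous level, particularly for a minor strand like this one. We'd need to lose nearly all of it to erase the effect, which is unlikely. In fact, the wait gives the target proteins time to fall.

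We might also wonder whether TNF left on the inserts activates the neutrophils directly, making them stick and blunting the endothelial contribution. That would affect all the stimulated wells, so the controls would still agree. But it would have to dominate passage to hide our effect, and rinsing both compartments before adding the cells makes that unlikely. Lipid damage could similarly open gaps that let neutrophils through regardless, but we have a short exposure, two days of recovery, lipid-only wells and an integrity check to cover that.

So, on your supposition, we should count fewer neutrophils beneath the mimic-treated, TNF-stimulated monolayers than beneath those given negative-control siRNA. The siRNA, lipid-only and Opti-MEM-only wells should sit fairly close together, with monolayers intact throughout. We'd expect a partial reduction, whose size we can't get from the information here. Absolute counts may vary considerably among the four donors, so the drop will be clearest when we express each donor's mimic count relative to that donor's siRNA control.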